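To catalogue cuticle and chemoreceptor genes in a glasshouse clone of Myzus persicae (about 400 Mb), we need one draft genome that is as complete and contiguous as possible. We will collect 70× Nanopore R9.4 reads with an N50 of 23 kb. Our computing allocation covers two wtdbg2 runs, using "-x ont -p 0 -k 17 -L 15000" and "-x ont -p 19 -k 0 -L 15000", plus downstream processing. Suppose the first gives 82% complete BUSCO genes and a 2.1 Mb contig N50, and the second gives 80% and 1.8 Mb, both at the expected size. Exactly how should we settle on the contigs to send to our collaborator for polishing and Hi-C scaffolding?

Coverage is not the constraint. You will have about 28 Gb of reads, and with a 23 kb N50, the 15 kb cutoff should retain roughly 50×. Both runs are adequately supplied, and their expected total size argues against extensive retention of separate haplotypes.

The scores are weak grounds for discarding either. Two BUSCO points represent a few dozen genes, and unpolished R9.4 consensus contains enough frameshifts to hide many more than that. Polishing should lift both substantially and could reverse their order. BUSCO also says little about tandem cuticle and chemoreceptor arrays, where contig breaks are particularly costly.

The N50 values differ by only about 15%, and each implies hundreds of breaks. One run seeds overlaps with ordinary 17-mers and the other with homopolymer-compressed 19-mers, so they respond differently to Nanopore errors and low-complexity sequence in this AT-rich genome. Long repeats will defeat both, but some breaks should be specific to one run. Sending only the first would throw away every bridge found by the second, and Hi-C would order the pieces without supplying that missing sequence. Aligning two 400 Mb assemblies is cheap beside assembling the reads and fits within downstream processing.

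Merging does risk propagating misjoins or duplicating sequence. Long, unique anchors limit that risk, and the new junctions will be few enough to check against reads you already have.

Merge the two assemblies with quickmerge, using the 17-mer assembly as the query backbone and the 19-mer assembly to bridge it through long, unique overlaps. Break new joins that lack spanning reads, and remove any redundant sequence the merge introduces. Send that single merged set for polishing and Hi-C. I am fairly confident contiguity will improve, although the gain in complete genes may be small.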